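In QCM-D measurements of tethered liposomes and exosomes, ΔD grows roughly as |Δf|^0.85. The acoustic ratio, ΔD/|Δf|, therefore rises about 40% for each tenfold drop in |Δf|. Extrapolating that ratio linearly to zero frequency shift gives an intercept that depends on the fitting window, so you could mistake a difference in the amount bound for a difference in size or softness.

In simulations of rigid spheres held about 10 nm or more above the sensor, hydrodynamic interaction between neighbors is enough to produce this drift: |Δf| stays proportional to coverage while ΔD grows more slowly. The ratio probably levels off once coverage falls to the order of 1%, but that plateau is not established.

Expect the drift for tethered exosomes in buffer or serum and for DNA-tethered liposomes of radius 25–100 nm. For other tethered particles, or mobile tethers on fluid bilayers, take the precaution of comparing at equal |Δf| anyway, since it costs little. Directly adsorbed liposomes, viruses and latex particles do not show this power-law drift, and linear extrapolation of their low-coverage ratio to zero frequency shift remains right.

If you need one number for a whole binding curve, first check which summary is stable. Over the lower and upper parts of the |Δf| range, separately fit the slope of log ΔD against log |Δf|, the usual intercept, and the prefactor a in ΔD = a|Δf|^β, holding β at one shared value, initially 0.85. Repeat with the baseline shifted by its observed drift. A stable intercept with a slope nearing 1 at low signal can be kept. If the samples instead share a slope below 1 and a is stable, a is the first thing to try. Report it with its exponent, units and fitted range. For tethered liposomes, a roughly doubles from 25 to 100 nm radius, so account for size before attributing a difference to softness.

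For any comparison, match the overtone, frequency normalization, buffer, tether and particle size, unless one is the variable of interest. Zero both signals just before binding, because offsets distort the ratio at small shifts. Then choose a frequency shift that every sample reaches, well above noise, and compare ΔD or the acoustic ratio at that same |Δf|, where the shared drift cancels.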